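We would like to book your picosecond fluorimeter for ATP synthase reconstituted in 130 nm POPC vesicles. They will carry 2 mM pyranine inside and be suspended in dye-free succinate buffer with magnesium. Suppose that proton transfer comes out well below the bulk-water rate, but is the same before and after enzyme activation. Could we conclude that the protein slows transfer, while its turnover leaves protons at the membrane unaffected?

Before you book, consider how much of your sample's interior is lined with something you treat as inactive. An extensive surface can capture molecules by sheer number of weak interactions. Microscopists find that embedding microbes in agarose before staining raises the background, possibly because the gel keeps some dye.

Here the lining is lipid, which outnumbers your trapped dye many times over. Pyranine in such vesicles transfers at about 5 ns⁻¹ with no protein at all, against 9 in bulk, probably because of membrane contact. Your first conclusion would therefore credit the enzyme with an effect of encapsulation. The second fails for a reason that no analogy would predict: trapped dye can stay unchanged on synthase activation while a lipid-tethered derivative speeds up severalfold.

Please bring dye-loaded, protein-free vesicles in the same buffer as your baseline. Gel-filter all loaded samples shortly before the session, since external dye would mask their slower decay. We will excite near 400 nm, collect at 440–470 nm and fit the early decay from a starting value of 5 ns⁻¹. For the question about protons at the membrane, bring a separate preparation carrying the tethered probe.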